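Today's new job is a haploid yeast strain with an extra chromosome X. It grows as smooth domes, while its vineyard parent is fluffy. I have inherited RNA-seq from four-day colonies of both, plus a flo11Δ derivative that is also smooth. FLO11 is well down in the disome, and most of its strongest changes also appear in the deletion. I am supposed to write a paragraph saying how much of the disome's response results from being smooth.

I am tempted to write "most of it," but these strains share low Flo11 as well as shape. Removing FLO11 has broad effects, even lowering its regulators TEC1 and MGA1, while smoothness reached another way can leave expression nearly unchanged. For now, I can say only that deleting FLO11 reproduces those changes.

I need a smooth strain with FLO11 still on. I'll make two independent cis3Δ isolates in the parent and check both properties, since this control hasn't been widely validated. Then I'll sequence all the strains together, normalize without chromosome X, and take log2 fold changes against the parent, subtracting one for that chromosome in the disome.

I'll plot each deletion against the disome and compare the sizes of the strongest responses, because overall correlations could look alike. The quietest equally smooth mutant gives my best estimate of the shape effect. Changes of similar size everywhere are morphology candidates. Those shared only with flo11Δ are consistent with reduced Flo11, and those unique to the disome suggest other effects of the chromosome.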